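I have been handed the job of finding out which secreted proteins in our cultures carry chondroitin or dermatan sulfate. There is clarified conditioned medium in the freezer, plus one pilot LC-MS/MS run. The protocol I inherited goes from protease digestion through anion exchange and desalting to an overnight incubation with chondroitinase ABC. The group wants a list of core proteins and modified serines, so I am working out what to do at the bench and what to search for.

What else will stick to that resin? DNA and RNA are polyanions too, and spinning the medium will not clear them. They will reach the lyase along with my chains and can inhibit it. Even by morning, most peptides might carry eight sugars instead of six, and a hexasaccharide search would skip them without warning.

So my priority is a nuclease digestion straight after desalting. I will use benzonase at 37 °C for two hours, in 50 mM Tris-HCl at pH 8.0 with 2 mM MgCl2 and 1 mM CaCl2, and hold back one aliquot without it.

Hyaluronan might compete for the lyase, though that is less certain. If the pilot is rich in nonsulfated oligosaccharides, I will check their fragment spectra against hyaluronan and chondroitin standards. Should they be hyaluronan, each 20 µg of glycosaminoglycan gets 300 mU of Streptomyces hyaluronidase every hour for four hours, followed by an overnight incubation.

Next I heat-inactivate and wash the fragments through an ultrafilter. Chondroitinase goes in last.

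My search, including that of the pilot, needs serine shifts of 993.2809 + 379.1115n + 79.9568s Da, for zero to four extra disaccharides (n) and a variable sulfate count (s). I will allow sialic acid, 291.0954 Da, and let verified spectra tell me which forms to keep.

How will I know it worked? The evidence behind this is narrow, and the effect probably varies with nucleic acid load and enzyme dose, so I need my paired aliquots. For each remnant length I will pool charge states, adducts and sulfate losses, looking for a large hexasaccharide majority after cleanup. The negative-mode trace at m/z 458.06 will show both singly charged monosulfated disaccharides and doubly charged disulfated tetrasaccharides. I want tetrasaccharides under roughly 1% of released products, with nothing larger. Until then, I will read no biology into long remnants.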